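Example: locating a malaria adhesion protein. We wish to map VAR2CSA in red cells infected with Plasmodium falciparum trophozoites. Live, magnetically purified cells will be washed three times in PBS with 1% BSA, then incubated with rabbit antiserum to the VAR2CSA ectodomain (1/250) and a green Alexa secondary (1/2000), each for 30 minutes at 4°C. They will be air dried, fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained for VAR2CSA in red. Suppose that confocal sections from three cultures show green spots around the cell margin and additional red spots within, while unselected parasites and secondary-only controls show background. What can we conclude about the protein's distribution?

Your interpretation depends on green antibody staying outside the cells. Infected red cells do become more permeable, but their new channels pass small solutes, not 150 kDa IgG, and cold washes with BSA are gentle. Leakage would have to affect most of the imaged cells to explain the pattern, and it should then turn accessible internal pools green too. Red-only interior spots argue against that. Drying and Triton come after green labelling, so they cannot create this artefact.

Could the two antibody layers have gathered the protein into spots? Substantial patching is unlikely at 4°C, particularly as VAR2CSA is anchored at knobs on the membrane skeleton. A punctate margin is what you would expect, although each spot may contain several unresolved knobs.

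You can conclude that these trophozoite-infected cells display VAR2CSA in discrete surface patches and also contain an internal pool, with the negative unselected parasites supporting specificity. The internal pool is consistent with protein being made or exported, but assigning it to Maurer's clefts or another compartment requires markers. Red may also appear at the margin, so treat red without green as internal, and don't read the red-to-green ratio as the relative size of the pools.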